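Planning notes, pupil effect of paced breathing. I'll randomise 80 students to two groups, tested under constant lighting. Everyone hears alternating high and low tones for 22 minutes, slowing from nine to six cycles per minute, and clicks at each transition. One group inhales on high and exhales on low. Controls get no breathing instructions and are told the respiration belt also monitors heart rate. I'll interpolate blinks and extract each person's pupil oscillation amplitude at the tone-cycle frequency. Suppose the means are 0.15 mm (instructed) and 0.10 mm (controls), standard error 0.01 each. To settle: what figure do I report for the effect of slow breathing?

Amplitude at the tone-cycle frequency captures background pupil fluctuation, any response to the tones and clicking, and any oscillation driven by breathing at that rate. Both randomised groups share the first two, so the difference estimates what paced breathing adds.

That difference would understate the effect if many controls fell into step with the tones. However, resting breathing is roughly 12 to 18 breaths per minute, and sustaining six to nine usually takes deliberate effort, which controls have no reason to make. A control who drifted into one breath per tone would be breathing at twice the analysed frequency. The belt traces will show their actual rates, but enough slow synchronisation to change the estimate is unlikely.

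The difference is 0.15 − 0.10 = 0.05 mm, with a standard error of √(0.01² + 0.01²), or about 0.014 mm. I will report that slow paced breathing increased pupil oscillation amplitude at the pacing frequency by 0.05 mm (95% confidence interval about 0.02 to 0.08 mm).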